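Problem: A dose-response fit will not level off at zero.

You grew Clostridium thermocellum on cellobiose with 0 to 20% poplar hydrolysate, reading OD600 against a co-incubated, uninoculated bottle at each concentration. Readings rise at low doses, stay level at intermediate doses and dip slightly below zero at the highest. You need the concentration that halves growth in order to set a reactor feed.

Fitting these values, even with negatives set to zero, could understate tolerance. The cells can lighten hydrolysate while the blank stays dark, so lost color hides added turbidity.

Before refitting, read each mixed sample against water, centrifuge it, and subtract its own supernatant's reading at the same dilution and path length. Fit the rise in this difference from time zero. The size of the bias is poorly established, so check level traces with cell counts. If no suitable samples remain, repeat the series before choosing a feed concentration.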